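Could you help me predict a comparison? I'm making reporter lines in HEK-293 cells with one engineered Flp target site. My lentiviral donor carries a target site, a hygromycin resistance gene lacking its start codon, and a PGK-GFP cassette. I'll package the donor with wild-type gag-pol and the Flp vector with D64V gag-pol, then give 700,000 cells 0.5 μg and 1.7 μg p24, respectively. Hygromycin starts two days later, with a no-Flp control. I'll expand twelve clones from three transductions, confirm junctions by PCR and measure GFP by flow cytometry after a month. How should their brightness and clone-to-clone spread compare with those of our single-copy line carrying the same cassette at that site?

Your comparison assumes that the targeted cassette is the only GFP copy in each clone. However, the donor is packaged with wild-type integrase, so it can also integrate throughout the genome. The D64V mutation in the separate Flp particles won't prevent that.

The dose makes this important. At roughly 10,000–100,000 transducing units per ng of p24, 0.5 μg on 700,000 cells gives about 7–70 units per cell. Even at a tenfold lower titre, half or more of the cells would carry random insertions. These copies generally won't confer hygromycin resistance because the start codon is missing, but PGK-GFP works independently. Selection, junction PCR and the no-Flp control can therefore all look perfect while extra copies contribute fluorescence. Unintegrated donor will have diluted away after a month, but the proviruses will remain, and silencing is unlikely to remove most of their output.

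I expect most clones to be brighter than your single-copy line, probably severalfold, with much greater clone-to-clone spread from differences in copy number and position. An occasional clone may match it. For uniform lines, package the donor with D64V too, and confirm a single GFP copy by digital PCR or Southern blot alongside the junction PCR.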